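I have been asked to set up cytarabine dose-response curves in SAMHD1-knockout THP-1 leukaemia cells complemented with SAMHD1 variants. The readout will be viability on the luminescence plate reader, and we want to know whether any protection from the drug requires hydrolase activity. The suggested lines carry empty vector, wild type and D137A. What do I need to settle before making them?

I should use the catalytic mutant D207N as my hydrolase-dead line. Purified D137A is reported to be defective, yet overexpressing it in cycling 293T cells after SAMHD1 knockdown takes dNTPs partway down to wild-type levels. Not every lab sees that, and THP-1 is another system, so I need to test it here. Otherwise I might wrongly read protection by D137A as proof that hydrolysis is unnecessary.

Before dosing, I will measure dATP and blot SAMHD1 in all four lines, requiring depletion with wild type and none with D207N. I will order D207N today.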